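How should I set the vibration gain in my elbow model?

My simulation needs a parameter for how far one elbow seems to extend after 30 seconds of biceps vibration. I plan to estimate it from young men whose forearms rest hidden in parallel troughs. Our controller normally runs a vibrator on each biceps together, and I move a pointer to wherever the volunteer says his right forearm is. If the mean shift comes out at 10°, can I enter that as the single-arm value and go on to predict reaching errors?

That value would be too low, and your predictions would inherit the error. When both forearms are hidden, still and parallel, vibrating the left biceps as well takes about 2–3° off the right arm's illusion, roughly a fifth. A reading of 10° would suggest a single-arm average nearer 12–13°. The pointer spares the left arm from giving the answer, but that arm still affects what is felt.

Since you have yet to collect the data, measure the parameter this way.

1. Swing the left trough outward until that forearm is perpendicular to the right one. Keep both at the same elevation, for which 30° above horizontal works well.

2. With the arms hidden and the vibrators off, have the volunteer direct your pointer to the felt position of his right forearm.

3. Run both vibrators at 70–80 Hz and about 1 mm, and take another judgement 30 seconds in.

4. Calculate the change toward extension from the first judgement to the second, and average those changes for your parameter.

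5. Leave the left trough in that position for every condition that feeds the model. Otherwise a change of posture could be fitted as a change of gain.

The rotation removes most of the left arm's influence, although a little may remain.

If you later want a term linking the two arms, collect a separate set with the troughs parallel. Vibrate the right biceps on every trial, switch the left vibrator on or off in random order, and allow rests. The difference within each person estimates that term. Describe it as an empirical term, because the idea that the brain compares stretch signals from aligned arms is only the likely explanation, and distraction by a nearby vibrator is also possible.

For the reaching predictions, fit the gain to the readings taken with the left forearm turned out.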